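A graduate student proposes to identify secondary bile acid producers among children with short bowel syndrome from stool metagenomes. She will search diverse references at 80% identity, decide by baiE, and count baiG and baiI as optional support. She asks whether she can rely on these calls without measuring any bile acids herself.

**Why is her rule a better start than a gene majority?** In such children, baiA, baiB, baiCD, baiF and baiH appear even in non-producers, whereas baiE appears only in product-rich stools.

**Can she therefore skip the measurements?** No. The baiE rule is a first thing to try, and its performance depends on her samples, references and sequencing depth.

**What should she add?** She should measure fecal bile acids in a subset including non-producers, compare every gene with them, and adopt baiE once it tracks production there.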